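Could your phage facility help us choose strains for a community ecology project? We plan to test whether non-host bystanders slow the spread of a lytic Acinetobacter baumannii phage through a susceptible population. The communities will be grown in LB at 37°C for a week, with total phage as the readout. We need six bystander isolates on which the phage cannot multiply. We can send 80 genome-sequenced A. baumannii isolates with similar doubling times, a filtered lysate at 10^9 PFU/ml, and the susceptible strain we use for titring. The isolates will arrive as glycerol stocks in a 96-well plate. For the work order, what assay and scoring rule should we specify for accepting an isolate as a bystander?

Your readout is total phage after a week in broth, so even a modestly productive bystander could hide the slowing you want to measure. The usual host-range screen spots lysate on lawns, and we should consider whether its verdict would carry over.

A concentrated spot can clear a lawn through killing without replication, or thin it through capsule-degrading enzymes, wrongly excluding a useful isolate. Dilution resolves much of that. However, a phage that adsorbs slowly or releases few progeny may make no visible plaques and still multiply in liquid. Turbidity would miss this too, because the culture can keep growing. We need to count progeny using your susceptible strain.

Similar doubling times make unequal growth a minor concern. Genomes can suggest capsule types and defences, but cannot establish failure to multiply. Adsorption without reproduction is no reason for rejection, since removing phage is one way bystanders could slow its spread.

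Adsorption does complicate comparison with cell-free broth, though, because early losses can conceal later production. Sampling over time, with dilution into fresh medium, helps expose phage that is replacing itself. An isolate might also release its own prophages, adding plaques unrelated to yours.

Specify a liquid amplification assay on all 80 isolates, adding about 10^5 PFU/ml to growing LB cultures at 37°C. Titre cell-free samples on the susceptible strain at zero, one, six and 24 hours, then dilute a hundredfold and titre again at 48 hours. Accept an isolate only if, in three independent cultures, its dilution-corrected titre never rises more than threefold above any earlier value, treating undetectable samples as uninformative rather than zero. Run susceptible-host and cell-free references to verify amplification and survival, and require each finalist's uninfected supernatant to give no plaques. I am confident this will exclude multiplication that matters, although rare host-range mutants could still arise during the week.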